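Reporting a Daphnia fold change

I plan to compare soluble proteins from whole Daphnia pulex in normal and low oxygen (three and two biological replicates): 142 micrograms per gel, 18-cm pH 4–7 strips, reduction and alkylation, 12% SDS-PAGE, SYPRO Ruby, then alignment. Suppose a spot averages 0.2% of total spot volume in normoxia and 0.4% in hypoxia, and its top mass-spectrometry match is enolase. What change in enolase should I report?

SYPRO Ruby responds to all the protein in a spot, while the top match tells me only which protein was identified most convincingly. Could the spot double with enolase unchanged? A second protein would need to add just 0.2% of the total signal.

In these animals I find that plausible. Hypoxia strongly induces Daphnia haemoglobin, which can become a major soluble protein. Its intact subunits should run below full-length enolase, at roughly 35 versus 47 kDa, so the spot's position matters. However, whole-animal extracts also contain potent gut proteases, which can scatter fragments of abundant proteins across the gel. A low-mass spot could easily mix enolase fragments with induced haemoglobin.

Even a pure spot might be just one fragment or charge form of enolase, which could double through altered cleavage or modification while the total stayed constant.

I would report an approximately twofold increase in the relative volume of an enolase-containing spot, and no fold change for enolase itself yet. I would check its apparent mass, peptide coverage and secondary matches in both conditions, then quantify enolase-specific peptides in extracts prepared with immediate protease inactivation.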